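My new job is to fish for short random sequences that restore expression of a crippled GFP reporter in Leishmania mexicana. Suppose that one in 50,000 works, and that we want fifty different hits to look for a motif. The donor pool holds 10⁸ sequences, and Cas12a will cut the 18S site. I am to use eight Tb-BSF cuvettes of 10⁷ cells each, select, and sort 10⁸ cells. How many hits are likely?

There are several big numbers here, but a search for something rare is only as large as its smallest stage. Candidates that never get in are never tried, and examining more descendants just retests the same few.

So I should count transfectants. At one per 1,400–2,000 cells, which is what cutting achieves in Tb-BSF, I get about 50,000. That predicts a single hit, with better than a one-in-three chance of none. A sorter full of bright cells could be one clone, and an empty gate could persuade us that no sequence works.

Fifty hits call for 2.5 million transfectants. Cutting has already contributed its share, so the rest must come from delivery and cell load. The known answer is the Lonza Basic Parasite Nucleofector kit, which raises the rate about 20-fold to one per 70–100 cells without a change of instrument or program. I don't know why, and the evidence doesn't separate reagent from cuvette or volume, so I'll take all three.

I'll propose three kit cuvettes, each holding 10⁸ cells, 10 µg of linearized donor and 10 µg of crRNA template in 120 µL, pulsed once on X-001. That should give around sixty hits, provided that a limiting-dilution pilot confirms about 1% in our hands.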